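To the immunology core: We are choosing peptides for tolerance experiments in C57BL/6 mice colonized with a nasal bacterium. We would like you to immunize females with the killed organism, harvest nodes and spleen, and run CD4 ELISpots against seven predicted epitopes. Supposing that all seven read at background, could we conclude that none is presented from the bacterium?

Each of those negatives would describe one small part of a response to a very complex antigen. When many targets are offered together, the responders are probably divided thinly among them, and scarce cells look much like absent ones. Your seven peptides are offered alongside everything else the bacterium makes, so blank wells could lead you to reject epitopes that are really presented. The evidence is limited, but an epitope missed this way can still be recognised after mucosal colonization.

We suggest priming with the peptides, to multiply the relevant cells before asking whether bacteria can stimulate them. We would inject one peptide per group, at 100 µg with 25 µg LPS in incomplete Freund's adjuvant, and include adjuvant-only mice. Day-12 CD4 cells, with irradiated splenocytes, would receive peptide, whole killed bacteria or no antigen. Count an epitope as presentable when both peptide and bacterial recall, less background, exceed the control group's.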